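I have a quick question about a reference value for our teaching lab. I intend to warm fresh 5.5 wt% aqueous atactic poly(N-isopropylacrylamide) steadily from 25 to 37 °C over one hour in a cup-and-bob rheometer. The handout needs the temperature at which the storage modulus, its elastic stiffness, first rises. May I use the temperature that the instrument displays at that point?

You may. Trouble comes at 1–2 °C/min, where this solution in this fixture gives a lower recorded onset than on slow ramps, and subtracting for lag widens the gap. Since labs report differing outcomes, people heating that quickly should compare rates for themselves. Your twelve degrees in sixty minutes is 0.2 °C/min, slow enough that this system's onset has stopped depending on rate. Run it as planned, find where the tangent to the rise meets the baseline, and print that temperature with the heating rate.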